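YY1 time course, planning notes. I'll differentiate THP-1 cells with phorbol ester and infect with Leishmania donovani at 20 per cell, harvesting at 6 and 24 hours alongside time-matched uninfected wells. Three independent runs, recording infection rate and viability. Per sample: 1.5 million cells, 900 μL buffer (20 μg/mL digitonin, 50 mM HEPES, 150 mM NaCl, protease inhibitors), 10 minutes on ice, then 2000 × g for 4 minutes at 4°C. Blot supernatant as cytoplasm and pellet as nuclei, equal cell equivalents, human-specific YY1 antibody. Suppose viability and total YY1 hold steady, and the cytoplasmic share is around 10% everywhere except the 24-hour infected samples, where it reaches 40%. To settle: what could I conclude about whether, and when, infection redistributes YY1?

Your reading depends on the supernatant representing cytoplasm, so I would first consider nuclear carryover. To move the share from 10% to 40%, about a third of the normally pelleted YY1 would have to escape, and only in the 24-hour infected samples. Digitonin at 20 μg/mL on ice is mild and acts preferentially on the cholesterol-rich plasma membrane, largely sparing the nuclear envelope, while 2000 × g readily pellets nuclei. Your uninfected and 6-hour infected samples also put routine carryover at no more than about 10%. Late infection could make nuclei more fragile, but damage on that scale is unlikely with unchanged viability. Reprobing for lamin or histone H3 and a cytosolic marker such as GAPDH would document the separation.

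The pellet also contains other organelles and any unpermeabilised cells, so uneven permeabilisation could alter the apparent share. However, the controls would need to retain about three quarters of their cytoplasmic YY1 to hide a true 40%, which fits poorly with a predominantly nuclear transcription factor. Parasite sterols competing for digitonin would, if anything, reduce release from infected cells and work against your result.

You could reasonably conclude that infection shifts YY1 from the nuclear to the cytoplasmic fraction, with about a fourfold rise in the cytoplasmic share at 24 hours and no detectable change at 6 hours. Steady total YY1 supports redistribution, and the time-matched wells exclude continued differentiation as the explanation. The shift therefore becomes detectable sometime between 6 and 24 hours, and intermediate harvests would narrow that window. The 40% is an average over infected and bystander cells, and it leaves open whether export increases, import falls or nuclear retention weakens.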